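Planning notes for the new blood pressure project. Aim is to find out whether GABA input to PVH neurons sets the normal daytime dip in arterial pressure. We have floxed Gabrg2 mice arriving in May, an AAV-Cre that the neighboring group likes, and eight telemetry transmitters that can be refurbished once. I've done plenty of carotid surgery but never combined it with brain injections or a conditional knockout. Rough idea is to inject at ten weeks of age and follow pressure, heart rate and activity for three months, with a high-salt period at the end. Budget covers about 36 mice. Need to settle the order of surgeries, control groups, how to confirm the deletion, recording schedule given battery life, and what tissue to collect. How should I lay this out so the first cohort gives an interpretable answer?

Plan around cell survival. Adult Gabrg2 deletion can kill PVH neurons by about eight weeks, so a late loss of dipping could reflect a lesion and its obesity. Eight transmitters used twice gives 16 recorded mice, leaving 20 for validation.

1. Pilot targeting in six, confirming deletion by Gabrg2 RNAscope and reduced IPSCs.
2. Onset is uncertain, so use twelve for cleaved caspase-3 and Nissl counts at four, eight and twelve weeks, including Cre-injected wild types for vector toxicity.
3. Each cohort gets four Cre and four GFP floxed littermates, making the first preliminary.
4. Implant at ten weeks, allow two weeks' recovery, record each mouse's baseline and inject at thirteen.
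5. Weigh and record 72 hours weekly, switching off between sessions. Finish with two weeks on 4% salt only if survival allows.
6. Your primary outcome is the dark minus light pressure difference before degeneration, also compared at matched activity.
7. Collect fixed brain for blinded hit mapping and neuron counts, plus plasma, heart and kidneys.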